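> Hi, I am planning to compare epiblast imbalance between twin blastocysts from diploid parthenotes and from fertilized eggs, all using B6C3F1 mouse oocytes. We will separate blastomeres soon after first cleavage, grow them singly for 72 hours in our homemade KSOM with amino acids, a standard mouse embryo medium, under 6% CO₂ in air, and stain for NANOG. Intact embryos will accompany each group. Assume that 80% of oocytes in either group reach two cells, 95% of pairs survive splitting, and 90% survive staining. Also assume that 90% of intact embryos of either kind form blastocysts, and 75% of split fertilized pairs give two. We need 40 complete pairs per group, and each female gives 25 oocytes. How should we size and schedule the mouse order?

I can start with the fertilized group, where every rate is supplied. Multiplying 0.80, 0.95, 0.75 and 0.90 gives about 0.51 complete pairs per oocyte. Forty pairs need 78 oocytes, or four females with a little left for intact controls. Doubling that suggests eight to ten mice, but it assumes that split parthenotes also give two blastocysts 75% of the time, and nobody has given me that number.

Can I borrow it? Oocyte strain, medium and gas are shared, and cleavage, splitting survival and staining losses are stated to be equal. Intact embryos also do equally well, which is reassuring until I consider what splitting demands. Each half must cavitate with half the material. Parthenotes lack a paternal genome and have undergone artificial activation, and from background knowledge they can have fewer cells and weaker trophectoderm development. An intact embryo could absorb a deficit that makes a half embryo fail, so the intact controls cannot establish the missing rate.

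Needing both twins magnifies this risk. If half the parthenote pairs succeed, I need 117 oocytes, or five females before controls. If a quarter succeed, I need 234, or ten. I cannot tell which applies, and ordering for the worst case could waste animals.

A first batch can measure it while contributing real data. Four females give 100 oocytes, which I can pool and divide equally. Each group then yields about 40 two-cell embryos, allowing ten intact and thirty split. That should produce about nineteen stained fertilized pairs and a rough parthenote rate. Recording whether each pair gives zero, one or two blastocysts also shows whether the complete parthenote pairs are a selected minority, which could understate their imbalance.

I am confident in the arithmetic but not in equal yields, so I would order four females now and size the second delivery after staining. I would provisionally budget another six to twelve, depending on that parthenote rate, and run both groups together in every later session.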